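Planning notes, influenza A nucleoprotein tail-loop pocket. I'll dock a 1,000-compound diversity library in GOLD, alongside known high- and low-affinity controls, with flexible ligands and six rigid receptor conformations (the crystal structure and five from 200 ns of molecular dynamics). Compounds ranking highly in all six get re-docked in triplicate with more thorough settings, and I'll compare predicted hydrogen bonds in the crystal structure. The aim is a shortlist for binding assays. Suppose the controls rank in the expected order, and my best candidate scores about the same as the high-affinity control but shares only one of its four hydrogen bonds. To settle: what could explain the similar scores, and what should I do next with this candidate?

A docking score sums several contributions, so different interactions can give the same total. The candidate may form its own hydrogen bonds to other residues, bury more hydrophobic surface, or incur fewer clashes and less strain. The tail-loop pocket offers both polar and nonpolar contacts, and sharing only one of the control's four bonds is not evidence of a bad pose. The control's bonds are also predictions unless a bound structure supports them.

One risk is that size inflates the score, since larger ligands accumulate contacts. This would matter if the candidate were substantially heavier or greasier than the control, which heavy-atom counts and the individual score terms will reveal. Nothing given suggests that it is.

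Another is that the hydrogen-bond comparison uses only the crystal conformation, where a small side-chain shift can make or break a bond. That could change the overlap count, but is unlikely to explain away a high ranking in all six conformations. Correctly ordered controls also support using the scores for triage, although they cannot establish equal affinity.

The likeliest explanation is a different set of contacts yielding a similar total, and the candidate belongs on the shortlist. Inspect its poses across repeats and conformations for consistency, unsatisfied buried polar groups and contacts near Glu339, which normally pairs with Arg416 of the incoming loop. Then measure binding alongside both controls, preferably with monomeric nucleoprotein whose pocket is accessible, using detergent to limit aggregation. If it binds, test competition with a tail-loop peptide and disruption of oligomerisation.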